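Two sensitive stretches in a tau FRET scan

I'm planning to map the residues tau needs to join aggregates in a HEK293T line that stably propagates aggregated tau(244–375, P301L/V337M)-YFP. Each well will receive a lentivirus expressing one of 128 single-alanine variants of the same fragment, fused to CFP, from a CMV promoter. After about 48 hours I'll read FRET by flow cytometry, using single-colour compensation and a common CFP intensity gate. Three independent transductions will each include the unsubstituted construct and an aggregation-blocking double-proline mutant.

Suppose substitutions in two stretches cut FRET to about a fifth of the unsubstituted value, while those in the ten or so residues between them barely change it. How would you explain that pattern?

I first want to know whether a variant differs from the unsubstituted construct in anything besides its ability to join aggregates. Abundance is the obvious candidate, since an unstable or poorly expressed variant would supply less donor. The common CFP gate largely removes that difference. It doesn't cancel perfectly, because FRET quenches CFP and incorporation concentrates it, so equal brightness needn't mean equal free tau. But I'd expect a modest bias from that, well short of fivefold. The acceptor aggregates come from the same line in every well, and a single alanine shouldn't alter the fluorophores' spectra, so the compensation should carry over.

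I also wonder whether CMV-driven expression could nucleate new aggregates. That wouldn't necessarily cancel against the reference, because each variant could nucleate differently, and the double-proline mutant would block both routes. To explain the pattern, though, new aggregates would have to supply most of the signal and also recruit tau-YFP. This fragment generally stays soluble in HEK293T cells without seeds, even with these mutations, whereas these cells already contain abundant templates. Over 48 hours, growth on existing fibrils should far outpace fresh nucleation.

So I'd read the two stretches as the parts of the ordered amyloid core whose side chains are needed for templated addition to this strain. Most likely they form β-strands that pack against each other or against other core surfaces, including a neighbouring protofilament. The ten or so residues between them probably form a loop or turn, or a loosely packed, solvent-facing segment that tolerates alanine. I wouldn't call that segment necessarily disordered or dispensable, since alanine preserves chain length and backbone hydrogen bonding. The scan identifies two regions required for incorporation, joined by a tolerant linker, although showing that they touch each other would take structural or double-mutant evidence.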